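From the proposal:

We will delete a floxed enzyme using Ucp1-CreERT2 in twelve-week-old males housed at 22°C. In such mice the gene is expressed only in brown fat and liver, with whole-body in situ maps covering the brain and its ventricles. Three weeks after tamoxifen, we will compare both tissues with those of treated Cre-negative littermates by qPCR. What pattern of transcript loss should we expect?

Reviewer's comment: A short tissue list made me pause, because a genetic tool can act in cells that its validation never sampled, making it seem more selective than it is. This driver can recombine in some choroid plexus cells, unnoticed by assays of neighbouring brain regions.

But an overlooked site can lose a transcript only if it makes that transcript. Your gene is silent there, and both tissues that express it are on your list, so ordinary qPCR suits the job.

Expect a large fall in brown fat, possibly 90% or more depending on the allele, and no detectable change in liver. Place a primer within the floxed exon and proceed as written.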